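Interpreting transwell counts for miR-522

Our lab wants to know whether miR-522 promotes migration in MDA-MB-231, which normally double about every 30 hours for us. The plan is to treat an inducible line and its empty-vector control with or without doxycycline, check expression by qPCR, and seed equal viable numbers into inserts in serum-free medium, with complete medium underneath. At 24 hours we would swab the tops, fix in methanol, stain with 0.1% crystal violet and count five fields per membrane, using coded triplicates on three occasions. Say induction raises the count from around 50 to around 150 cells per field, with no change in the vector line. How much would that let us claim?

A cell counted on the underside has had to survive seeding, attach, cross a pore, remain attached and stay through staining, and it may have divided along the way. Equal viable inputs remove any growth difference accumulated during induction, while the unchanged vector line argues against doxycycline itself being responsible.

Division within the insert is the first alternative. A 30-hour doubling time gives at most about a 1.7-fold increase in 24 hours, and probably less with a serum-free start. To triple the count through growth alone, induced cells would have to expand about 5.2-fold, doubling every ten hours. That is implausible for MDA-MB-231. Even a shift to a 20-hour doubling time would contribute only about 1.3-fold.

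Attachment and survival on top come next. To explain the result, roughly two thirds of uninduced cells would have to die or fail to attach while induced cells were spared. This line ordinarily attaches readily and tolerates a day without serum, so such a difference is unlikely. An unswabbed companion insert would show it if present.

After crossing, cells could drop into the lower well or be lost in washing. Again, the controls would have to lose about two thirds of their migrants even if induced cells lost none, which is unlikely for adherent cells facing complete medium. Swabbing removes the nonmigrants, methanol fixes the remainder, and counting individual cells avoids confusing greater size or dye uptake with greater number. Densities of 50–150 per field should be readily countable.

With induction confirmed and the result consistent across the three occasions, the data would support the claim that miR-522 overexpression promotes MDA-MB-231 transwell migration toward complete medium, giving about three times as many migrated cells at 24 hours. They would not establish a threefold increase in speed, distinguish chemotaxis from general motility, or demonstrate invasion or a role for endogenous miR-522.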